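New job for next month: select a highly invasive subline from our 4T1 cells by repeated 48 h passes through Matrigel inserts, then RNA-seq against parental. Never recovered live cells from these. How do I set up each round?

Recover the cells by trypsinizing the underside, then expand them between rounds. I would use 6-well, 8 µm inserts for better yield.

1. Freeze early parental stocks. Start three independent selections, plus three controls passaged alongside, so you can separate selection from culture drift.
2. Coat with about 600 µL of cold Matrigel at 200 to 300 µg/mL and set for 1 to 2 hours at 37°C.
3. Seed about 300,000 cells in 1.5 mL of serum-free medium, over 2.6 mL containing 10% FBS.
4. At 48 hours, remove the upper cells and gel with sterile, moist swabs, then rinse both sides with PBS.
5. Save the lower medium and rinse the well with PBS. Stand the insert in that same well in 1.5 mL of trypsin-EDTA for 5 to 10 minutes at 37°C, tapping to release cells. Neutralize, pool with the saved medium, spin and plate in a 12-well plate. This also recovers any cells that invaded and then dropped off, which you would otherwise select against each round.
6. Expand to 70 to 80% confluence, freeze a vial and repeat. Allow about a week per round and four to six rounds.

Practice recovery first, staining the membrane afterwards to see what stayed behind. If yield is poor, pool more inserts or thin the coating.

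Before sequencing, confirm increased invasion against the controls and test for mycoplasma. Harvest RNA at matched confluence two or three passages after selection, so transient Matrigel and starvation responses have faded.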